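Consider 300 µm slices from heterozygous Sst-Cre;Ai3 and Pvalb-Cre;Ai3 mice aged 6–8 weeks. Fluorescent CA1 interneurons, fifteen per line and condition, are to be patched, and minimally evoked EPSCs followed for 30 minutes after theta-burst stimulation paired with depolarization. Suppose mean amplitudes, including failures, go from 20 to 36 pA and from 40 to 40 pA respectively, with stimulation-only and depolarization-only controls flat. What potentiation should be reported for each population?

Mean amplitude including failures reflects both release probability and response size, so it is an appropriate measure of synaptic strength under minimal stimulation. The ratios are 36/20 = 1.8 for the Sst line and 40/40 = 1.0 for the Pvalb line. Flat stimulation-only and depolarization-only controls argue against drift and indicate that pairing is required.

The main question is whether fluorescence identifies the intended cells. Cre reporters permanently record past expression, Sst-Cre can label some fast-spiking cells, and some CA1 somatostatin cells express parvalbumin. These are minorities, however, and mixing would tend to bring the two means together. Attributing the whole increase to, say, two misclassified cells among fifteen would require each to gain about 120 pA, which is implausible against a 20 pA mean baseline. Imperfect labelling therefore warrants naming the populations by their driver lines, but does not undermine the contrast.

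The Sst-Cre-labelled population should be reported as showing 80% potentiation (180% of baseline, a gain of 16 pA), and the Pvalb-Cre-labelled population as showing none (100% of baseline), over 30 minutes with this pairing protocol.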